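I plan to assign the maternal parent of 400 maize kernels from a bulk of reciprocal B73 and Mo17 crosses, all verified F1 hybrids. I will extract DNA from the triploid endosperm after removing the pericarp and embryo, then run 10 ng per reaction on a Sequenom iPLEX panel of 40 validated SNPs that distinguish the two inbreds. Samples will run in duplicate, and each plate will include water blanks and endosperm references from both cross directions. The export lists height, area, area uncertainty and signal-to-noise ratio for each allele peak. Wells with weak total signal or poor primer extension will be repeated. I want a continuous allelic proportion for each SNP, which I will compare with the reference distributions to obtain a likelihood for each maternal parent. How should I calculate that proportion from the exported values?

Endosperm carries two maternal genomes and one paternal genome, so the true B73 fraction should be two thirds or one third. The iPLEX genotype caller expects diploid classes and could label both as heterozygous, or refuse to call them. That does not affect me, since I am working from the peaks themselves.

Area is the natural measure of how much extension product was detected. Height also depends on peak width, which varies with mass and spot quality. Signal-to-noise brings in the local background, and area uncertainty describes the quality of the fit. Neither measures allele amount, and the weak wells where they would matter most are already being repeated.

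The two alleles may amplify, extend or ionize unequally, so a given SNP need not center on the theoretical fractions. But my references are the same tissue, from both cross directions, on the same plates. They should carry the same skew as the unknowns, so a separate correction would move both together without improving the assignment.

Could the template blur the difference? Ten nanograms of maize DNA holds roughly four thousand copies of each locus, which puts sampling noise near one percentage point against a gap of about thirty-three. Maternal pericarp and the evenly balanced embryo are both removed, and traces of either would not reverse the direction of the imbalance. The kernels are verified hybrids, so there is no selfed class to model. The proportions should also sit far enough from zero and one that a transformation would gain little.

I am confident the ordinary calculation is right here. For each SNP in each well, I will divide the B73 allele's peak area by the sum of the B73 and Mo17 peak areas, average the duplicates, and compare that value with the two reference distributions for the same SNP, calculated in the same way.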